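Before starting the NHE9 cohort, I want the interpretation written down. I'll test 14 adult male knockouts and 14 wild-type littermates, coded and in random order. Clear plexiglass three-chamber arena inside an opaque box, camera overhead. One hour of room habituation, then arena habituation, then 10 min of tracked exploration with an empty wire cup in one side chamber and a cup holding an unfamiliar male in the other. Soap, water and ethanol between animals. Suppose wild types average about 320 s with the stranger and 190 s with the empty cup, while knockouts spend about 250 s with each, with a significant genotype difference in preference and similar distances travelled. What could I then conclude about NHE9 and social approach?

The plan doesn't specify which side holds the stranger, and mice can favour one end of an arena because of light, noise or landmarks. Here, though, the opaque box screens out most room cues, and littermates of both genotypes meet the same apparatus, coded and in random order. A shared pull towards one side would shift both groups in the same direction. It would not readily give wild types a 130 s preference and knockouts none. For that, the genotypes would have to differ strongly in their attraction to one end of an enclosed, symmetrical arena, with that difference also lining up with the stranger's position. This is too unlikely to change the reading. Alternating the stranger's side within each genotype is routine and costs nothing, so it goes on the run sheet.

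The rest of the pattern is straightforward. The wild types show that the assay detects social preference. Both groups spend about 500 of the 600 s in the side chambers and travel similar distances, so the knockouts are neither staying in the centre nor moving too little to make a choice. They explore, but divide their time evenly. The conclusion also rests on the right comparison, a direct genotype difference in preference, which is stronger evidence than significance in one group and its absence in the other.

I could therefore conclude that loss of NHE9 reduces social approach in adult male mice, with knockouts showing no detectable preference for an unfamiliar male over an empty cup in this test. I would report each animal's chamber times and stranger-minus-empty score, the genotype difference of about 130 s with its confidence interval, and distance travelled alongside.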